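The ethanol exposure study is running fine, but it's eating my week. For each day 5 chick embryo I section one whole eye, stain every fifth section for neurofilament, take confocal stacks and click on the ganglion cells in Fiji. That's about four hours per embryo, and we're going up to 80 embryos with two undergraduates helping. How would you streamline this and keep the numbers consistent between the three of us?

I'd switch to a nuclear marker before scaling up, and automate the counting. Neurofilament is hard to segment and transiently labels precursors of every chick retinal neuron class, so a general effect on neurogenesis could look specific to ganglion cells. At day 5, count Islet1-positive nuclei lacking Prox1, which marks horizontal precursors. Brn3a is more specific but misses more young cells.

1. Pilot the new stain on spare sections from about six embryos, including controls and exposed ones. Then restain the earlier embryos, since the counts can't be pooled.
2. Sample eight to ten evenly spaced sections per eye from a random start, checking in the pilot that this is enough.
3. Replace stacks with single 20x tiled planes at fixed settings.
4. Outline the full retinal thickness and run StarDist in Fiji or QuPath with locked parameters. Record stage, retinal length and eye size too, because ethanol can delay development and shrink the eye.
5. Have everyone score the same ten images until you agree within about 10%, then double-score a tenth of the study to catch drift.
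6. Code the filenames, and balance treatments across people and staining batches.

This could plausibly halve your hands-on time. If earlier embryos can't be restained, report their counts separately as young neurons of mixed type. Counting only the vitreal layer won't rescue them, because amacrine and horizontal precursors migrate there too.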